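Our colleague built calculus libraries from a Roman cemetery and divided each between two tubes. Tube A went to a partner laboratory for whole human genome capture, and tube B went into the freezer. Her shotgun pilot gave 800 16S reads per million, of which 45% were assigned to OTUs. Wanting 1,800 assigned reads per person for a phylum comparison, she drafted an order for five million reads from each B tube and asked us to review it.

The order is sound. The thing to establish in a project like this is which material will be sequenced. When microbial profiles come from calculus libraries that have undergone whole human genome capture, the OTU assignment rate can fall to around half its shotgun value, although human content stays low and the 16S proportion looks normal. Such libraries call for roughly twice the depth.

Her reads will come from the B tubes, which were set aside before any enrichment. They hold the same kind of material as the pilot, and the treatment of the A tubes has no bearing on them. The ordinary calculation therefore holds: five million reads at 800 per million give 4,000 16S reads, and 4,000 × 0.45 gives 1,800 assigned reads.

She should submit the order, adding whatever allowance she normally makes for variation among libraries. Afterward she can remove duplicates, apply the pilot's analysis settings, and rarefy on assigned counts as usual. No capture correction is needed.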